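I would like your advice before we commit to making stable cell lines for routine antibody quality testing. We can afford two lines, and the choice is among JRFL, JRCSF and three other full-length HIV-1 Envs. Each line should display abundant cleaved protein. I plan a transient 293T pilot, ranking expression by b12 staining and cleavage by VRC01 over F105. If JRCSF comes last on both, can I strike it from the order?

Leave JRCSF on the list, and add 2G12 or PGT121 to the pilot as your expression marker. On transfected 293T cells, JRCSF barely stains with b12 or VRC01 although it is well expressed and behaves as efficiently cleaved. Both antibodies neutralize its pseudovirus, so neutralization data wouldn't warn you. It could come last on both your measures while having just the properties you want.

For each Env, use a marker outside the CD4 binding site whose epitope that isolate carries. Then make two comparisons, PGT151 against the marker and F105 against the marker. Strong PGT151 with weak F105 is indirect support for cleavage. Use JRFL as the reference: matching 2G12 and PGT151, low F105 and much weaker VRC01 suggest that the ratio has misranked a candidate.

How well these readouts carry over to other cell types isn't established, so repeat the stains on the finished lines if you change host. Place the order for the two Envs that best combine good marker staining, strong PGT151 and weak F105.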